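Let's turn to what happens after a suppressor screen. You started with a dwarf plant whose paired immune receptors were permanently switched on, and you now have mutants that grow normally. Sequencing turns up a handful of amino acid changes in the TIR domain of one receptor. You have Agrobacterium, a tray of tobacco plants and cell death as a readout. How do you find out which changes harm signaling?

You ask the leaf twice. Express the whole mutant receptor with its activating partner, and separately express just its TIR region, using a fragment whose wild-type version kills on its own. Why bother with both? The overexpressed pair can make a faulty domain look healthy, while the lone fragment can expose the fault. Confirm by blotting that the proteins accumulate normally, and then count a reproducible loss of death in either test as impairment. When the tests disagree, keep that allele, and use crosses to establish whether it explains the plant's recovery.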